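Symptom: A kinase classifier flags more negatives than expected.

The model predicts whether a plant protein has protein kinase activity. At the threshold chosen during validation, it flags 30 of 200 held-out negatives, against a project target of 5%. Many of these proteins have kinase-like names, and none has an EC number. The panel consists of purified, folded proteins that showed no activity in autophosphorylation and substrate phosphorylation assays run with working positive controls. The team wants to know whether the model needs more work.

Start by checking how the negatives got their labels. When proteins count as negative merely because their entries lack EC numbers and catalytic-activity annotations, some may be enzymes, and correct predictions on them inflate the apparent error. Such a set needs grading by its other annotations. This panel was verified by assay, so that explanation does not apply, and a kinase-like name does not outweigh the measurement. Treat the flagged proteins as false positives and proceed normally.

1. Confirm that predictions are joined to the correct identifiers and that the scored sequences match the assayed proteins.
2. Confirm that the model version, preprocessing and threshold are the ones used in validation.
3. Divide false positives by the sum of false positives and true negatives. Here that gives 30/200, or 15%.
4. Attach a binomial confidence interval. The 95% Wilson interval is about 11% to 21%, well above the target. If the panel contains many close homologs, resample whole sequence clusters instead, since related proteins are not independent tests.
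5. Inspect the errors by family. If most are pseudokinases, the model may be recognizing the fold while overlooking the loss of catalytic residues.
6. Make changes using training and validation data only. You can add verified inactive relatives to training, or raise the threshold and measure the loss of recall.
7. Evaluate the revised model on fresh held-out proteins if this panel guided your changes.

Report the rate with its interval, the threshold, the assay conditions and the makeup of the panel, since close relatives of active kinases make a demanding test. Provided that the first two steps reveal no handling mistake, the model misses its target on this panel and does need more work.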